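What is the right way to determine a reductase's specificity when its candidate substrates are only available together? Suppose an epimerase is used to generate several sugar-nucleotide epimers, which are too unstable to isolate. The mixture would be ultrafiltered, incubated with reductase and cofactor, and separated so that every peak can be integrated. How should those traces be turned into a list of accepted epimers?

Count an epimer as accepted only when you can link a product to it. Sample within the first 5 minutes and onward, comparing with a no-reductase control. Also test the starting isomer with no epimerase ever added and, if possible, a smaller epimer set made with a more selective epimerase.

Depletion can overcount, because epimers the reductase ignores can dwindle alongside its substrate, ultrafiltration notwithstanding. Epimerase carryover is suspected but untested, and spontaneous conversion or the reductase preparation could be responsible. Where no link can be made, report simply that the mixture yields product.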